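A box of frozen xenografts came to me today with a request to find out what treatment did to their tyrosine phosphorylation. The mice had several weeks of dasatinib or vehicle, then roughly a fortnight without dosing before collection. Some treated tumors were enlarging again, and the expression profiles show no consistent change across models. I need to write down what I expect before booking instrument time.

My prediction is that the targets are still suppressed. The short half-life suggests recovery, but prolonged dosing can leave a phosphorylation footprint for up to about three weeks. Neither regrowth nor unremarkable RNA excludes it.

I will therefore run these samples, normalize to the immunoprecipitation supernatant, and take log2(treated / vehicle mean) per site within each model. I am looking for Src family kinases, their substrates and other dasatinib targets moving down together. The evidence covers only one regimen, so I must measure the magnitude here and leave the mechanism open.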